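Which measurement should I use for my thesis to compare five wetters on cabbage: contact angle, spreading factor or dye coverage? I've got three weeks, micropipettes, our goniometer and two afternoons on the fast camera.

Use dye coverage as your main measurement, assuming your question is which wetter covers cabbage best. It comes closest to what a grower cares about and is quick enough to replicate properly in three weeks.

Compare the five wetters at label rate against water, with the same dye in everything. Brilliant Blue at about 2 g/L photographs well. Pipette 2 µl drops onto flat leaf pieces between the main veins, let them dry, photograph from above with a scale, and measure stained area in ImageJ. That gives coverage per drop. If you can borrow a sprayer, also apply a fixed, light dose and measure percentage cover, since placed drops miss losses from bouncing.

Use six to eight plants, taking the same leaf position and surface, with all six treatments on each leaf and about five drops per treatment. Treat the plant as your replicate and block. Handle leaves by the edges and never wipe them, because damaged wax wets much more easily.

Contact angle makes a good supporting measurement, and is the better main one if your thesis concerns wetting mechanisms. Read it at fixed times, such as 10 and 60 seconds. Organosilicones may flatten too quickly to give a usable angle.

Maximum spreading factor during impact is the weakest choice, because it depends mostly on drop size and speed. It can also underrate a wetter if pipetting traps bubbles, which inflate the initial diameter you divide by. Spend your camera afternoons scoring whether drops stick, bounce or shatter, using the first to find a height where water bounces and the second to compare wetters.

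I'd pilot in week one, collect data in week two, and keep week three for repeats and analysis. Try your strongest spreader first to set the spacing, as its drops may run into each other.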